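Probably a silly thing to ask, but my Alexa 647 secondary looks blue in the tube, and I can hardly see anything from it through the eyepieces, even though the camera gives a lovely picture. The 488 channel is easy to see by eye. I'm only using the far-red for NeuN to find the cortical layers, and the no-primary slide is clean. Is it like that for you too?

Yes, that's completely normal, and nothing is wrong with your antibody. Alexa 647 looks blue in the tube because it absorbs orange and red light. It emits at around 670 nm, where our eyes are very insensitive but cameras work well. The 488 dye emits green, close to where our eyes are at their best, which is why that channel is so easy to see.

With a good camera image and a clean no-primary slide, you can carry on as you are. Find the cortex and focus by eye in DAPI or 488, then switch to the live camera view to place the layers with NeuN. Avoid turning up the lamp to see it through the eyepieces, since you'll mostly just bleach the section.

If navigating on screen feels slow, use 2 by 2 binning for a faster preview, or take a quick 4x or 10x tile scan as a map. DAPI alone often gets you close, because layer 1 is nearly empty and layer 4 is densely packed in sensory cortex.

Should you ever want to see NeuN by eye, an Alexa 555 or 568 secondary will do it, provided that channel is free. Otherwise, far-red is a good home for a landmark stain, as it leaves the visible channels for the things you need to hunt for.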